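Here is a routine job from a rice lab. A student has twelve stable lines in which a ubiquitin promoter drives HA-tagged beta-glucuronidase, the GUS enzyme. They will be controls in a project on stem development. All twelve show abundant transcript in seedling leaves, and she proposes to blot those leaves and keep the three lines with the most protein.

She should go ahead. Leaf blots become misleading when the product is a regulator, such as a transcription factor, that leaves degrade quickly although it accumulates where its own gene normally works. That calls for sampling the native tissue and treating living cells with MG132. Her protein, however, is GUS, a long-lived reporter that builds up readily in leaves. Dissecting shoots would cost her plants for no benefit. She can harvest the same leaf from equally old seedlings, load equal protein beside a nontransgenic sample, and choose the strongest bands of the correct size.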